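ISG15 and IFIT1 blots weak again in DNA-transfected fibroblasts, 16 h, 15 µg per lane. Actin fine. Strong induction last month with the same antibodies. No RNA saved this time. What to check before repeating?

With both ISGs weak, poor induction is the best bet, most likely from the transfection. First rerun the current lysates beside last month's positive, if any remains. A strong old sample clears the blot, while a weak one points to detection or lysate storage.

1. Check DNA delivery. Confirm the DNA's concentration and integrity, and look for a new prep or reagent lot. Make fresh complexes in serum-free medium at last month's ratio, and test uptake with a GFP plasmid.
2. Check the cells. High passage, different confluence or mycoplasma can change the response. Test for mycoplasma, and thaw an early vial if in doubt, transfecting at 70 to 80% confluence.
3. Check detection. Use fresh antibody dilutions and ECL, since abundant actin can hide lost sensitivity. ISG15 needs a high-percentage gel and a 0.2 µm membrane.
4. Consider toxicity if cells were rounded or protein yield was low. Stressed cells can stop translating while actin looks normal, so try less DNA and reagent.

For the repeat, run mock, DNA and IFN-β at 500 to 1,000 U/ml, saving supernatants and RNA from parallel wells at 6 h. If only IFN-β works, the fault is delivery or sensing, and a response to diABZI would place it upstream of STING. If ISG transcripts rise but the proteins don't, look at translation or the blot.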